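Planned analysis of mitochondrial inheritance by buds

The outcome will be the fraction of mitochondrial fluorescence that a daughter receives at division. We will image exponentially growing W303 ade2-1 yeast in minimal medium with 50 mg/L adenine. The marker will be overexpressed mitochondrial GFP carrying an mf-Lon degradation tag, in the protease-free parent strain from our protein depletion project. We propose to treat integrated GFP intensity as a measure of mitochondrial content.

The medium would conceal reporter depletion if we were testing mitochondrial mf-Lon, a bacterial protease that visibly removes this tagged GFP from W303 ade2-1 only when adenine is low. Our strain lacks that enzyme, and we want the marker retained, so ample adenine suits the study.

We will subtract background, sum the GFP intensity in mother and bud at division, and calculate bud intensity divided by their combined intensity. Fractions will be summarized for each independent culture. Imaging will proceed in exponential phase at 50 mg/L adenine.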